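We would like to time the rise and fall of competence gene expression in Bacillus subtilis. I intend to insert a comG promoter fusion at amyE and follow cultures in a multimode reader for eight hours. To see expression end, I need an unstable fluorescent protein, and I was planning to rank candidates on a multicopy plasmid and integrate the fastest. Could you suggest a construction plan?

Compare the candidates at amyE itself, with mNeonGreen and the slower ASV tag as your provisional choice. In one Salmonella strain at least, AAV and LVA reporters that glow on plasmids give no plate reader signal from a single copy, while mNeonGreen-ASV remains visible and halves in about an hour. Whether Bacillus does the same is unknown, and findings differ between laboratories, but a plasmid ranking could hand you a strain that appears never to express comG.

Integrate untagged, ASV and AAV fusions. Grow three independent cultures of each to competence alongside cells with no reporter, and make sure the untagged fusion stands well above background. Then halt translation. One recipe is 10 µg/ml chloramphenicol plus 50 µg/ml spectinomycin, but make sure your integration marker doesn't confer resistance. Measure fluorescence and OD600 at 10-minute intervals for three hours, and judge decay from tagged divided by untagged signal.

If AAV shows clearly, take the tag that best resolves the competence window. Otherwise take ASV if it is visible and fast enough, and fall back on a plasmid if it isn't.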